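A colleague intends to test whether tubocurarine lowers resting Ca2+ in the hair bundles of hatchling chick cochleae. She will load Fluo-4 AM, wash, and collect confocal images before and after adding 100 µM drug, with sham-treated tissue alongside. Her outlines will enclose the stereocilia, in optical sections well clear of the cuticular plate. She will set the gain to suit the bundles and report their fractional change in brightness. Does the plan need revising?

Keep the outlines on the stereocilia in both sets of images, just as she proposes. That choice is what makes this routine analysis sound.

Trouble can arise when Fluo-4 is averaged over a whole hair cell body. The lower soma dims when transduction is lost, whereas the punctate zone under the cuticular plate seems to hold its brightness after tip links are broken. That is an impression from example images and individual cell profiles, but it is reason enough to begin somatic measurements in the lower half and compare the halves against a sham.

Her measurement contains no soma, so those puncta don't enter her average. Bundle fluorescence itself falls when transduction is blocked. Her gain will saturate the cell bodies, but that is harmless here, because she takes no values from them and her sections lie clear of them. She also loads before treating, so a difference in dye uptake cannot explain a drop.

There is no need to divide or compare somatic regions. She should run the plan as written and report the bundle change relative to the sham.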